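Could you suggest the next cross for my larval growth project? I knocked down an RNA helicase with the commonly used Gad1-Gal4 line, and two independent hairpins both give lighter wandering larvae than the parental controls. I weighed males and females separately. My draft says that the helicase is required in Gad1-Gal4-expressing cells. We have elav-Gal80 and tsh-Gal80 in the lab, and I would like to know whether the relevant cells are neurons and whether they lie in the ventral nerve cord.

A hasty result could credit GABAergic neurons with a size effect from the insulin-producing cells, if the driver included those cells. That risk arises with the common VGAT-Gal4 line. You used Gad1-Gal4, which does not label them in larvae, so go ahead with the usual Gal80 crosses.

First, combine the driver and hairpin with elav-Gal80. Restored mass would support a neuronal origin.

Next, make the equivalent combination with tsh-Gal80, which blocks Gal4 in much of the ventral nerve cord. Full rescue points to the cord, partial rescue suggests contributions from inside and outside it, and no rescue points to the brain or other cells that escape suppression. Use a reporter to confirm where each Gal80 has removed expression.

Run the original knockdown alongside these crosses, and give every genotype a matched control without the hairpin. Keep food, crowding and stage consistent, and continue weighing the sexes separately.

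Your draft's wording is right as it stands, since the driver overlaps only partly with GABA staining. Add the location that the crosses support.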